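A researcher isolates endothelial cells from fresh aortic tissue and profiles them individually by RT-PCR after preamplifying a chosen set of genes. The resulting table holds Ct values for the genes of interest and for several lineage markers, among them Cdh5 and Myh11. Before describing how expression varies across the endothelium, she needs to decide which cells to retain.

Judge Myh11 against smooth muscle cells from the same tissue, then verify both lineages independently.

**Why not require its absence?** Every endothelial cell may carry a detectable trace, leaving nothing to analyse. Support for this is limited, so plot your own values first.

**Where does the cutoff go?** Start halfway between the populations' median Cts, provided a clear gap exists there. Retain Cdh5-positive cells with later or undetected Myh11.

**What confirms identity?** Endothelial Gpr116 and Eltd1 should generally be present, and muscle Lgr6 and Mrgprf low or absent. Strong signals from both pairs suggest a doublet.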